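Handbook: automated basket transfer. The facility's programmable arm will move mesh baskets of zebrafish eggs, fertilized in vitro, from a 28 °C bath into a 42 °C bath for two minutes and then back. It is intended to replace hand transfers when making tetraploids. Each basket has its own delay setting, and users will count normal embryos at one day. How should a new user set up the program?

1. Count delays from fertilization, because heat tolerance changes within minutes.
2. Program one basket for 18 minutes and another for your usual delay. Among embryos that stall and then cleave properly, 18 gives more normal development than slightly earlier or later starts.
3. Load equal shares of one clutch, and repeat with several, so egg quality favors neither setting.
4. Count normal tetraploids per egg loaded, checking ploidy by chromosome spreads. The advantage after sorting may or may not raise total output.
5. Save 18 minutes if it wins per egg. Otherwise, save your usual delay.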